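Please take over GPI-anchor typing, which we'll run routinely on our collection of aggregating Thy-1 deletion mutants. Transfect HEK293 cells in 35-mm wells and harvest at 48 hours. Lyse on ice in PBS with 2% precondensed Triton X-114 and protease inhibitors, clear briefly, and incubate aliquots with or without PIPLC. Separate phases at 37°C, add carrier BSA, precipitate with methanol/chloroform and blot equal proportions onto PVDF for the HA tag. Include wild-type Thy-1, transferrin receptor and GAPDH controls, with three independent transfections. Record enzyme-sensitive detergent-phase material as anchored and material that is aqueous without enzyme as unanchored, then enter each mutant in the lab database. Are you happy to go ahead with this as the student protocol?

Phase separation reports an anchor only if the protein is dispersed and its lipid is exposed to detergent and enzyme. Wild-type Thy-1 should meet that condition reasonably well, but your mutants may have spent up to two days clumping inside the cell, and cold Triton X-114 is unlikely to pull them apart.

Consider what then happens to an anchored molecule in an aggregate. It may pellet during clearing, leaving you to type a soluble minority that could be enriched for unanchored protein. If it survives the spin, its anchor may be hidden from PIPLC, or its neighbors may hold it in the detergent phase after cleavage. Your rules would leave that material unassigned. More seriously, an aggregate with its lipids buried inside could remain aqueous without enzyme and be recorded as unanchored. These errors would repeat across transfections, and all three controls could look perfect because none of them aggregates.

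Other concerns are smaller. Cold detergent extracts raft proteins incompletely, and some anchors resist PIPLC through inositol acylation, but wild-type Thy-1 should reveal a general problem of either kind. Carrier BSA and equal-proportion loading reasonably cover precipitation and comparison between phases.

I wouldn't hand it over yet, because I think there is a substantial risk of entering aggregation behavior as anchor status. I'd make two changes. First, denature before clearing by heating in SDS with reductant, then dilute into excess Triton X-114 until the SDS is low enough for digestion and partitioning, as shown by identically treated controls. The anchor should survive this treatment. Second, blot the total lysate and clearing pellet beside the phases, and assign a type only when most of the HA signal is recovered in those phases. Mutants that remain insoluble or enzyme-resistant should be entered as indeterminate.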